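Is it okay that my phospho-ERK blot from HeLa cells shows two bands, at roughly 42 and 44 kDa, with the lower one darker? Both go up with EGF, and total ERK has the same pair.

Yes, that's exactly what you should see. The upper band is ERK1 (44 kDa) and the lower is ERK2 (42 kDa). Standard phospho-ERK antibodies recognise the activation site in both, and ERK2 is usually more abundant in HeLa cells, so its band is darker. The EGF response and matching total ERK doublet support that assignment.

If you're quantifying the blot:

- Measure both phospho bands together and divide by both total ERK bands from the same sample, unless you need the isoforms separately.
- Use an exposure where the EGF-treated ERK2 band isn't saturated, or you'll underestimate the induction.

Keep both bands in the figure and label them phospho-ERK1/2.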